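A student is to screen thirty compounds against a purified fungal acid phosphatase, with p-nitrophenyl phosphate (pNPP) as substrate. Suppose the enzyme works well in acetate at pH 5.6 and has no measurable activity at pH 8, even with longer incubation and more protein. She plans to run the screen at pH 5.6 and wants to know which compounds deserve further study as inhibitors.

**Question 1. When can screening in acid alone lose an inhibitor, and does that apply here?**

It can happen when an enzyme also works at a higher pH and responds differently to a ligand there. Purified Hel, a bacterial acid phosphatase, is stimulated by cyclic AMP at pH 5.6 and inhibited by it at pH 8. Candidates for such an enzyme should generally be tried in both conditions before rejection.

The student's enzyme has no measurable rate at pH 8. Inhibition is a reduction from a baseline rate, so there is nothing to read there. A merely slow enzyme would call for more time or protein, but neither helps in her case. Her acidic screen is the right design.

**Question 2. How should she carry it out?**

She should prepare 50 mM sodium acetate at pH 5.6, containing 0.1 M NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. She can start with 15 nM enzyme, 1 mM pNPP and 100 µM compound, including ligand-free controls and enzyme-free blanks.

At several known times, she should add 60 µL of reaction to 100 µL of 3 M NaOH, which halts the enzyme and brings out the product's colour. She then reads absorbance at 405 nm, subtracts the blanks and takes the slope over the linear interval. The control slope must stand clearly above background, and she should adjust time or enzyme until it does.

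**Question 3. How does she decide which compounds to pursue?**

She divides each compound's slope by the control slope. A ratio below one indicates inhibition, and repeating the assay shows whether the reduction is reproducible. Plates at pH 8 would only have her dividing noise by noise. She should keep the reproducible inhibitors, confirm them in the buffer and at the pH of her follow-up work, and set the others aside as non-inhibitory under her assay conditions.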